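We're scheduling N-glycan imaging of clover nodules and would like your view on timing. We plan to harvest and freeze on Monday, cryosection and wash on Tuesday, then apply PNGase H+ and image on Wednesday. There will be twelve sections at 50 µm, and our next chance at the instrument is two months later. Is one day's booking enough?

The booking matters less than the fact that your targets face washing with nothing to hold them. Unfixed proteins can leach out, or dry so that an enzyme cannot act on them. That is probably why soybean nodule cryosections can produce no N-glycans. If clover does the same, Wednesday will deliver twelve empty images and a two-month wait. I can only suspect it will, particularly as results vary between labs.

Harvest a couple of weeks earlier and plan on paraffin sections. Allow 24 hours in 10% formalin and another day or two for embedding. After dewaxing and rehydrating, steam for 30 minutes in citraconic buffer near pH 3, then dry without the water exchange so PNGase H+ stays acidic. Borrow a short slot to check fixed against frozen tissue, and use that run's timing to size your booking.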